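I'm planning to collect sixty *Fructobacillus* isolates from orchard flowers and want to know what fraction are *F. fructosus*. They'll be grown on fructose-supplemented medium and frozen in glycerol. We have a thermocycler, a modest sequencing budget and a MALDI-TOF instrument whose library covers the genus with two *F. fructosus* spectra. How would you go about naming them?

You'll be sampling a varied natural group with references for just one member. Features that distinguish that member from a few tested alternatives may be common among the untested ones, and adding more such features needn't help. Immunologists meet this in inflamed mouse skin, where several macrophage markers can all agree on cells that probably belong to another lineage.

For you, the shared features would be protein peaks and perhaps primer sites. Sister species could be assigned to the only name available, making your fraction too high.

There is a precedent in *Streptobacillus*, where a sparse library can reject distant relatives but accept one with about 89% genome identity as *S. moniliformis*, at a score of 2.0 or above. Two diagnostic PCRs can accept it too. Results from other labs are mixed, so test for this in your genus before assuming it.

Use MALDI-TOF to reach "*Fructobacillus* sp.", however high the score. Then sequence several housekeeping genes and build a bootstrapped tree with the genus's type strains and confirmed isolates. Count only those within the *F. fructosus* cluster, and decide doubtful branches by average nucleotide identity, with 95–96% as the boundary. Finally, add your confirmed strains to the library, and see whether the nearest relative separates before relying on spectra alone.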